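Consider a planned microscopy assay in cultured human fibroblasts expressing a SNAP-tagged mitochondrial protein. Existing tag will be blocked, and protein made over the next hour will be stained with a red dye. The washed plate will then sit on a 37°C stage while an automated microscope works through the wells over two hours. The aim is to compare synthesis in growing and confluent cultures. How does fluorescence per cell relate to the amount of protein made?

Let N be the labeled protein present when washing ends, c its brightness per unit, R(t) the fraction of signal remaining, and B(t) the background. Measured fluorescence is then F(t) = cNR(t) + B(t).

Assuming that time-matched tag-negative wells represent B(t), subtraction gives S(t) = cNR(t). Assuming also that both cultures share c, their signal ratio is (N₁/N₂) × (R₁/R₂). It reports new protein only when retention is equal. Since R(0) = 1, an immediate image removes that factor, and S(t)/S(0) measures retention separately.

Retention is known to differ among once-divided mouse CD8+ T cells carrying Oregon Green on OMP25-SNAP. Essentially all label, but autophagy erases a subset's signal after two warm hours or more. For fibroblasts and another dye, this is a reason to check.

Image a few wells directly after washing, confirming clear separation from tag-negative and freshly blocked wells. Repeat at 30, 60 and 120 minutes with 20 nM bafilomycin A or vehicle. Higher retention with the drug indicates lysosome-dependent loss. Until the vehicle curves show a stable signal, stagger the staining so that every well is imaged freshly washed.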